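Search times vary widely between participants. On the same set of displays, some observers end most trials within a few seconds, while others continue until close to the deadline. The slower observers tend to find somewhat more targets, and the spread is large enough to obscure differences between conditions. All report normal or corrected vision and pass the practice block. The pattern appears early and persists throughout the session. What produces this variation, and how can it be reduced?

The likeliest cause is that observers set different thresholds for giving up. Slower people finding more targets suggests a speed-accuracy trade-off, and its early appearance suggests that each arrives with their own idea of how thorough to be. Real differences in search efficiency, or in time spent confirming and clicking targets, may also contribute.

To tell these apart, split each trial into time to the first target and time from the last click to quitting. Variation mainly in the final interval, or on target-absent trials, points to stopping rules. Variation in first finds points to efficiency, and a short block of obvious targets will isolate response speed.

To align stopping rules, state how many targets can appear and whether there may be none, since without feedback, people who assume there is always one tend to keep going until they find it. Replace "quickly and accurately" with points for hits and explicit costs for misses and time. Give 20 to 30 practice trials with feedback on both, then reminders between blocks. If efficiency differs, adjust target visibility for each person beforehand. A fixed viewing time is the fallback, although it removes the quitting decision, which you may want to study.

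Some spread will remain, so run conditions within participants where possible and analyse log times in a mixed model, with participant and display intercepts and participant slopes for condition. Try this on your existing data first, alongside accuracy, because stable individual differences largely cancel in within-person comparisons.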